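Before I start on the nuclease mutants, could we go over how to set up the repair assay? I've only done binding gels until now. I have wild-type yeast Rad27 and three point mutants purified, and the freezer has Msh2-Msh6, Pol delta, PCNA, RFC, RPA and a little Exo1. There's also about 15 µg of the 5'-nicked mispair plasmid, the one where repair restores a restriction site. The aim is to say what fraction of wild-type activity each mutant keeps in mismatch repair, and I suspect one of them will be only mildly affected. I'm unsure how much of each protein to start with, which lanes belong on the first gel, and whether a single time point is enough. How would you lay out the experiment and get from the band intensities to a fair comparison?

Titrate wild-type Rad27 first, then compare initial rates where Rad27 is limiting. A single saturated endpoint could make your mild mutant look normal. Leave Exo1 out except as a positive control, since it provides a competing repair route.

For 10 µL, I'd start with 100 ng plasmid, 400 fmol Msh2-Msh6, 20 to 40 fmol Pol delta, 300 fmol PCNA trimer, 200 fmol RFC and 1 to 2 pmol RPA. Use 25 mM HEPES at pH 7.6, about 100 mM total salt, 5 mM magnesium, 2 mM ATP, 100 µM each dNTP, 1 mM DTT and 0.1 mg/mL BSA. Your DNA covers about 150 reactions.

Incubate these first lanes for an hour at 30°C:

- Run substrate alone, plus a homoduplex with the restored site to check digestion.
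- Titrate wild-type Rad27 at 0, 0.01, 0.03, 0.1, 0.3, 1 and 5 pmol.
- Omit Msh2-Msh6 with and without Rad27, since Pol delta can restore the site by strand displacement.
- Replace Rad27 with a few fmol of Exo1.

Msh2-Msh6 suppresses that displacement through its interaction with PCNA, so keep it in slight excess over the trimer. The lane lacking only Rad27 should then be nearly blank, and that is your background. Subtracting the polymerase-only signal would understate the mutants' activity. If the background is high, try less PCNA.

Stop with EDTA, SDS and proteinase K, clean up, and digest with the diagnostic enzyme plus one that linearizes the plasmid. From an unsaturated image, divide the summed intensity of the product bands by the total of products and uncut linear DNA. An uncleaved flap slows one fragment, so score total cut DNA and mature, normal-sized product separately, and compare mutants on the mature product.

Next, choose a dose on the rising part of the curve and sample all four proteins at 0, 10, 20, 40 and 60 minutes. Fit the early linear points, subtract the slope of the no-Rad27 reaction containing Msh2-Msh6, and divide each mutant's corrected slope by the same day's wild-type value. Do three independent repeats, shortened to three useful time points to save DNA, and check the mild mutant at a second dose. For a mutant near background, try tenfold more and report an upper limit if it stays there.

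Beforehand, compare all four stocks on one Coomassie gel, because a concentration error looks just like a mild defect.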